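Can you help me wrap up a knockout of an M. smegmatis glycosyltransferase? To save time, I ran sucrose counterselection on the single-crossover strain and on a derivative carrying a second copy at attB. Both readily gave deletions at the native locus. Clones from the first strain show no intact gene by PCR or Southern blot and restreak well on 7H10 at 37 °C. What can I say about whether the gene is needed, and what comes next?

A rushed reading of a merodiploid experiment can label a dispensable gene essential. That danger arises when deletions appear only with the second copy present, so that trouble isolating the mutant passes for inability to grow. Your strain without that copy also gave deletions readily, so you already have living nulls and there is no reason to swap out the integrated vector.

Report the gene as dispensable on 7H10 at 37 °C. Go on to compare growth curves of independent nulls with the parent, and use your deleted merodiploid to check complementation of any phenotype.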